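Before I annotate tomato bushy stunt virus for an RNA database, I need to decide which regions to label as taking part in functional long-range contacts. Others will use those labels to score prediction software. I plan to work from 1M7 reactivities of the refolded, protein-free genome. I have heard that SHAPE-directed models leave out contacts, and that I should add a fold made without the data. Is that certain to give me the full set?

No, expect only partial recovery. The extra fold's benefit rests on one known pairing, and its false-lead rate is unknown. It is cheap, though, and in this RNA the SHAPE-directed model and its suboptimals do miss functional contacts, partly because some are largely unformed in the sample.

Run both folds with matching settings and no distance limit, and merge their long-range helices, including those with reactive strands or rival partners. Label contacts as functional when compensatory mutations rescue their disruption. Mark untested regions as unresolved, and exclude them from the negatives used for scoring.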